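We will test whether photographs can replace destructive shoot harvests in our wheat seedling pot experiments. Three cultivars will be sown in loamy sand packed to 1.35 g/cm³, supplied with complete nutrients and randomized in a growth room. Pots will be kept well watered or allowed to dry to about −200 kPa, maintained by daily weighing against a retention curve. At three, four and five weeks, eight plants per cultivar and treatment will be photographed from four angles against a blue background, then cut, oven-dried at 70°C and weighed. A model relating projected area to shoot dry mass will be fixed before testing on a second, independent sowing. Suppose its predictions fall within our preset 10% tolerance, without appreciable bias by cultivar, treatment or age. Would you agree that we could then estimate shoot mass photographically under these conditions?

Projected area predicts shoot mass when most tissue is visible and the dry mass behind each unit of area stays reasonably constant. Those conditions are most easily met by small plants with flat, separate leaves, so the question is whether tillering, sometimes droughted wheat departs from them enough to matter.

Overlap is the first concern. By five weeks, tillers and leaves will hide one another, and sheaths will carry mass while showing little area, which could cause large plants to be underestimated. However, four viewing angles reduce the hidden fraction, and any serious remaining error should appear as bias with age or in the larger, well watered plants. The supposed result shows neither.

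Drought presents a different difficulty. At about −200 kPa, leaves may roll, grow thicker or accumulate solutes, all of which raise mass per unit of visible area. Cultivars may also differ in posture and waxiness, affecting how well they separate from a blue background. These effects are plausible, but the validation compares predictions with actual dry weights across both treatments and all three cultivars, and it finds no appreciable bias. Water potential in loamy sand will fluctuate between daily waterings, yet that affects the description of the stress, and the calibration still applies to the same watering routine.

The model could also have been tuned to the peculiarities of one batch. Fixing both the model and the tolerance before testing an independent sowing answers that concern. Drying at 70°C provides a suitable reference, and photographing plants just before cutting ensures that both measurements describe the same shoot. Older plants or other environments might behave differently, but the proposed claim does not extend to them.

On the stated result, it is reasonable to go ahead as planned and estimate shoot dry mass photographically, within the 10% tolerance, for these cultivars and watering regimes at three to five weeks. The risk of being materially misled within that range is low, and confidence in this reading is high.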